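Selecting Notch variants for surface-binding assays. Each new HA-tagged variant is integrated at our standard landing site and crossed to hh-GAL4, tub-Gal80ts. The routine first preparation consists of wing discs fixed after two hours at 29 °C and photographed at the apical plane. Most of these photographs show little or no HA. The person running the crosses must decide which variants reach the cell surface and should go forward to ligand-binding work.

1. Reimage the posterior compartment at high magnification through its full depth before rejecting anything. Two hours can already produce well-separated positive cells, but their new Notch lies around the nucleus, where apical photographs miss it.
2. Use anterior cells to judge background, and co-stain for Calnexin. The early puncta are endoplasmic reticulum, even in wild type, so they indicate neither retention nor endocytosis.
3. Pulse fresh larvae for two hours, then return them to 18 °C. The scattered labelling lets you follow transport within individual cells without clones. Shorten the pulse if positive cells merge, or extend it if there are none.
4. Fix after zero, one, two and four hours. Expect reticulum, then Golgi (Golgin84), then the entire apical membrane, then endosomes as well (Rab5 and Rab7). These times are approximate, so always include wild type.
5. Advance variants that reach the apical membrane. Do not demand a subapical honeycomb, which needs much longer induction. Flag variants that remain internal after wild type has arrived, remembering that this qualitative test resolves only gross defects.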